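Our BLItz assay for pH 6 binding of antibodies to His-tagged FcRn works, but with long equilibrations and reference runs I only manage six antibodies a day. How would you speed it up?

I'd load one FcRn tip and reuse it for a series of antibodies. IgG releases from FcRn at neutral pH, so regeneration is quick and gentle, and you skip most of the loading and equilibration.

Soak tips off the instrument for at least 10 minutes, and dilute all antibodies into the same pH 6 buffer beforehand. Then try this cycle:

- Record a baseline at pH 6 for 30 to 60 seconds.
- Associate for 60 seconds and dissociate for 60 to 120 seconds.
- Regenerate at pH 7.5 to 8 for two 30-second dips, extending these for Fc variants that retain neutral binding.

Run one buffer reference per tip and reuse it for subtraction. Repeat a control antibody every five or six cycles, and reload when its response falls by 10 to 15%.

For ranking, screen at one concentration, around 200 to 500 nM for human FcRn, and save full titrations for the interesting antibodies. Twenty to thirty a day is realistic for that screen. Keep FcRn loading low and consistent, since IgG can bridge two receptors.

If your long equilibrations are spent waiting out drift on Ni-NTA, the His tag is probably slipping at pH 6. Try a 60-second tube wash, then baseline and association in 4 µL drops, where released FcRn may rebind and level the trace. Check this with buffer alone, and keep dissociation in the tube to limit antibody rebinding. Site-specifically biotinylated FcRn on streptavidin tips avoids tag slippage altogether and is worth buying for routine work.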